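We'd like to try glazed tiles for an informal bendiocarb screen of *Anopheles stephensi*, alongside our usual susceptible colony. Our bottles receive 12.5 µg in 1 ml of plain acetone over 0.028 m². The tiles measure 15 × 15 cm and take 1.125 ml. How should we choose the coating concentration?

Moving a dose between formats raises the question of whether its potency comes along. That can fail badly when a compound depends on an adjuvant. Clothianidin and others that need MERO can be about 10 to 200 times weaker on tiles, for unknown reasons, so they require a settled MERO level and a wide recalibration.

Your solution contains only bendiocarb and acetone, however, and that combination performs similarly on both surfaces at equal doses per area. Simply convert it. Dividing 0.0125 mg by 0.028 m² gives about 0.45 mg/m², or 10 µg on a 0.0225 m² tile. Prepare about 0.009 mg/ml in acetone, spread 1.125 ml on each tile, and run your screen.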